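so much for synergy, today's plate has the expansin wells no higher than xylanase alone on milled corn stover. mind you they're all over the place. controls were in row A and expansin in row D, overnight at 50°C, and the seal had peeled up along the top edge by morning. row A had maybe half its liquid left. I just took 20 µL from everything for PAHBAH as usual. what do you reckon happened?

Evaporation, most likely. Row A lost about half its liquid, so your 20 µL control samples held up to roughly twice the sugar they should have, which could easily hide a boost in row D. Uneven peeling would explain the scatter too. This plate can't tell you either way about synergy, and a volume correction won't rescue it, because drying also changed the enzyme and solids concentrations during the digest.

I'd rerun it in screw-cap tubes, or a heat-sealed plate with water in the outer wells and the treatments mixed across the interior. Use at least four replicates, and weigh the tubes before and after to catch leaks. Spin down the stover before sampling for PAHBAH. If it's still noisy, weigh the stover into each tube, since slurries settle quickly while you pipette.

Include stover alone, expansin without xylanase, and xylanase plus BSA at the same mass as the expansin. That last one tells you whether any boost is more than you'd get from just adding protein.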